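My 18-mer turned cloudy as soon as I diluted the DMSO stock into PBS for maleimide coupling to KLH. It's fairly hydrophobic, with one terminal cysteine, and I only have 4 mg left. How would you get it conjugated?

I'd run the coupling in 6 M guanidine hydrochloride, which keeps most hydrophobic peptides dissolved and is compatible with maleimides. Yours most likely crashed out as the DMSO was diluted. Low net charge at neutral pH or disulfide dimers formed in DMSO could be contributing.

1. Spin down the cloudy mixture and keep both fractions. If it hasn't met KLH, the pellet is peptide you can redissolve and reuse.

2. Test about 50 µg at 2 mg/mL in 6 M guanidine, 0.1 M phosphate and 5 mM EDTA, adjusted to pH 7.0. Try 30% DMSO in salt-free 20 mM phosphate alongside, adding the buffer slowly to the peptide. Either is usable if it stays clear for 30 minutes and leaves no pellet.

3. Check the free thiol with Ellman's reagent, since DMSO oxidizes cysteine. If it's low, reduce with immobilized TCEP. Avoid DTT and mercaptoethanol, which consume maleimide.

4. Commit 2 mg of peptide to 2 mg of freshly reconstituted activated KLH in about 1 mL. Bring the KLH into the same solvent first, then add the peptide dropwise with mixing. Leave it for two hours at room temperature.

5. Repeat the Ellman's test against a small peptide-only control incubated alongside. A large drop only in the KLH reaction indicates coupling.

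6. Quench with about 10 mM cysteine and dialyze into PBS. The conjugate may turn cloudy, but KLH suspensions immunize well. Keep all of it, skip the filtration, and resuspend before dosing.

If neither solvent works, try dissolving the recovered pellet in DMF and coupling at about 30% DMF. Failing that, reorder with two or three lysines and a short PEG spacer beside the cysteine. Whichever route you take, save about 0.5 mg of free peptide for the screening ELISA.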